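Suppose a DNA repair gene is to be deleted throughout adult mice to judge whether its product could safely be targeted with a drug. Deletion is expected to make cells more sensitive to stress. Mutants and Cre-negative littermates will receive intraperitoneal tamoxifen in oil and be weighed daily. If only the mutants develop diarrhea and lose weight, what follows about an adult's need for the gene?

Write weight loss as L = G + P + I, where G comes from the deletion, P from the procedure and I from their combination. Controls experience only P. Subtracting them leaves G + I, so healthy controls cannot establish that G is large. Separating the terms requires varying the procedure among mutants.

The combination can dominate. In adult Rosa26-CreER mice switched to homozygous Mdm2 I438K, intraperitoneal tamoxifen in sunflower oil causes severe gut injury, whereas subcutaneous dosing recombines efficiently without it. Whether that extends to a repair gene isn't established.

If these mutants sicken, therefore, give a few mutant littermates identical doses by one route or the other. Weigh them daily, and assess gut histology and target recombination on the same day, within humane endpoints. Injury confined to the intraperitoneal group, at similar recombination, indicates a route effect.

Why would route matter? Abdominal oil might stress the gut, or more tamoxifen might reach it sooner. Both are only possibilities, and the comparison is needed under either. Run it before rejecting the drug target.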